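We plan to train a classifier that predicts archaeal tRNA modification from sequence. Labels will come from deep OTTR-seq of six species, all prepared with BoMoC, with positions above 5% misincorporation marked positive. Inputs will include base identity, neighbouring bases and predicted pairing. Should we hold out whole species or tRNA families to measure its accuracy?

Best answer: Either split trusts labels made by counting every excess of mismatches as real. When negatives are abundant, slight error contaminates the positive class heavily. Single-nucleus genotyping shows a similar pattern, with permissive rules finding mutants in lineages that should lack them, possibly through amplification and barcode errors.

In your assay, apparently unmodified G and C often top 5%, and can survive even base-specific significance testing. Your model could learn that background and score well under both splits.

Hold out species if new species are your target, but first relabel with a cutoff for each base. Positives should exceed 10% for G/C or 5% for A/U, with adjusted p < 0.05 against that base's 75th-percentile rate. Tag weaker significant sites as moderate-confidence and keep them out of both classes, because they include real modifications as well as noise.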